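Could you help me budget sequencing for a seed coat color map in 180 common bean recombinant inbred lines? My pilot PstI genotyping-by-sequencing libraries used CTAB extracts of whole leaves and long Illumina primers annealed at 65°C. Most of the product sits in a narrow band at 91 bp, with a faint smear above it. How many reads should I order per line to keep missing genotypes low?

Whole-leaf DNA contains many copies of the mitochondrial genome, and in bean PstI libraries these are the probable source of a dominant band near 90 bp. It resembles primer dimer but apparently arises from partial primer annealing. It competes during PCR, so extra reads or cleanup may leave you with a weak library. Rebuild the pilot before budgeting.

1. Suspend frozen, ground young leaves in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Spin at 200 g for 10 minutes, discard the supernatant containing released organelle DNA, and extract the pellet.

2. Check that your primers can anneal at 72°C. After digestion and ligation, use 95°C for 2 minutes, about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, then 72°C for 5 minutes.

3. Look for a diminished band and an intact smear before gel-selecting 200 to 500 bp. The mechanism is inferred, so include water and lambda controls, where a band would indicate reagents.

4. Sequence the new pilot, subsample its reads and plot missing genotypes against read count. Order the depth that meets your target, allowing for uneven pooling.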